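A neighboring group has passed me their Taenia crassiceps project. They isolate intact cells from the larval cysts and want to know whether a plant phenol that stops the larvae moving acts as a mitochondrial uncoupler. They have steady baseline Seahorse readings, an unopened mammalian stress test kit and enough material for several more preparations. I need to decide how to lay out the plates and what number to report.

My first plate must establish whether the kit's rotenone and antimycin A work here. In another tapeworm, Echinococcus multilocularis, intact germinal layer cells can be unaffected by that pair yet still respond to FCCP. Their leftover oxygen use therefore cannot be labeled non-mitochondrial, and subtracting it leaves almost nothing to divide by. That is a single laboratory's finding, and I cannot assume Taenia shares it.

I will give some wells the inhibitors and others vehicle, with mammalian cells to prove the stocks. If Taenia respiration settles at a clearly lower level, I will subtract that as usual.

If it stays flat, I will leave the pair out. After oligomycin, separate wells will get the phenol, FCCP or solvent, with each compound titrated to its own peak. I will report **the change across that injection divided by the rate just before it**, provided that rate is comfortably above empty wells.

Either way, I want three independent preparations and a fall in TMRE fluorescence, showing lost membrane potential, before attributing extra respiration to uncoupling.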